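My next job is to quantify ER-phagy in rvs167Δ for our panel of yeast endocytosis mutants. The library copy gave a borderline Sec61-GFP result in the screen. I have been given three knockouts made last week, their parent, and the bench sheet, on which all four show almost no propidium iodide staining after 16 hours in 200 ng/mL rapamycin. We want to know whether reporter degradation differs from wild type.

Can I trust an overnight endpoint with an actin-patch gene? Trouble arises when a library strain owes its health to a suppressor, so that the remake proves much sicker and dies during treatment, as fresh end3Δ does. That would call for acute depletion and an early imaging readout.

Here, though, the staining was done on new knockouts, at my dose and for my full treatment time, and they survive. I am not relying on the library copy's health at all. Endocytic defects do not always rule out this assay, so I will use the standard protocol.

I will grow the three isolates and the parent to log phase with the reporter, take untreated samples, and harvest again after 16 hours in 200 ng/mL rapamycin. From an unsaturated anti-GFP blot, I will divide free GFP by the sum of free and fused GFP, then normalize to the parent. A value near one will mean normal ER-phagy. If it is reproducibly lower, I will check GFP-Atg8 cleavage before calling the defect selective.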